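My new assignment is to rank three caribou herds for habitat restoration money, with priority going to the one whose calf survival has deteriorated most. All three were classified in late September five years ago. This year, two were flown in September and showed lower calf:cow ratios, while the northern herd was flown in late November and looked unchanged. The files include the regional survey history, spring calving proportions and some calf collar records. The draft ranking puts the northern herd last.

The ranking depends on what the northern herd would have shown in September. Autumn ratios can go up even as calves die, perhaps because mothers are late to join the groups that observers spot. An unchanged November figure could be hiding the worst drop of the three.

1. I need the date effect from our own history. I'll model ratio on day of year and year, giving each herd a random intercept and fitting growing and declining periods separately. I must also confirm that scheduling hasn't drifted so steadily that date and year are confounded.

2. I'll move every count to one late September day within the sampled range: adjusted ratio = observed ratio − daily slope × (survey day − reference day).

3. I'll redo the ranking at both confidence limits of each slope, even a nonsignificant one, with sampling error included. This matters most. If the order changes, I'll report that these counts cannot settle who gets the money.

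4. Should the history prove unusable, I'll try two-month effects ranging from a slight fall to a rise of about 20 calves per 100 cows, with large rises more plausible in growing herds. Those are only scenarios, since the evidence is observational and regional, and the mechanism is untested.

5. To turn ratios into survival, I'll divide adjusted calves per cow by the spring proportion of cows pregnant or with calves. That requires negligible cow mortality, and overlooked barren cows would pull the estimate down.

6. I'll compare this with collar survival to the same September day. Since later-born calves tend to fare worse, I'll fit a Cox model with collaring date, predict survival for each birth date, and weight by the herd's distribution of births. Some disagreement is likely to remain.

Until then, I won't endorse putting the northern herd last.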